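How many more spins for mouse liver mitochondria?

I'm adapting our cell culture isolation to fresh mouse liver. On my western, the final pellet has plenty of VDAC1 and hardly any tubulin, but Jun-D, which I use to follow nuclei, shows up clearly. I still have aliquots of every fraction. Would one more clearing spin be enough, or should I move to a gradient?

Best answer: Jun-D and c-Jun also live in the mitochondria of some human cells, including HepG2, so neither band proves that nuclei came along. That may or may not hold for mouse liver, which leaves your purity unresolved. Before sacrificing yield, blot equal protein from your aliquots for histone H3, which tracks chromatin itself. If the nuclear lane is strong and the mitochondrial lane is essentially blank on a long exposure, Jun-D is no reason for more cleanup. If H3 shows clearly, repeat the slow spin or homogenize more gently.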